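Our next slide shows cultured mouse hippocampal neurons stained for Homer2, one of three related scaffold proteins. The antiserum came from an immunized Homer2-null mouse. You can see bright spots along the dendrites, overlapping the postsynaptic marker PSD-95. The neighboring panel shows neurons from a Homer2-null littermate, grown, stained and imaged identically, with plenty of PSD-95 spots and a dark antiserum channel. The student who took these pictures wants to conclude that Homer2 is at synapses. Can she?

The customary reading takes overlap with a marker as localization, and its weakness is that related proteins often share a compartment. Raising the serum in a knockout does not remove that weakness, because an animal can make antibodies against paralogs it still expresses. In cells with little target and plenty of a recognized paralog, you can get a beautiful picture of the wrong protein. With only the first panel, we would need to measure the family members in these neurons and stain knockout cells.

But look at the second panel. Those are the same cell type, from the same litter, handled in the same way. They have synapses, and their Homer1 and Homer3 genes are intact. If either relative were supplying the spots, we should still see them. The channel is dark, so the staining depends on Homer2.

She can therefore proceed as usual. She should measure overlap with PSD-95 across independent cultures, display both genotypes at identical settings, and report Homer2 at synapses in these neurons. There is no reason to adsorb the serum or soften the claim.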